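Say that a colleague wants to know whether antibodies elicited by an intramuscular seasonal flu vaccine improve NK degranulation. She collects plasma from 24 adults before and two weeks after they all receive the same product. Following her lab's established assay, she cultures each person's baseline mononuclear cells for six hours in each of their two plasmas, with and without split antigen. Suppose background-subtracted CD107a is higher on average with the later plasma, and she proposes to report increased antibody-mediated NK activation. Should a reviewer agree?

Yes, her design answers her question.

CD107a can mislead when cells from before and after vaccination are compared in one pooled adult serum. IgG in the pool supports influenza-induced degranulation even at baseline, and vaccination raises it only slightly under those conditions. A nearly flat result can then be mistaken for an absent vaccine effect. Someone asking about changes in the cells should read IFN-γ by cytomegalovirus status, and try it locally first, since laboratories do not all find the same thing.

She, however, holds the cells constant and changes the plasma. Whatever vaccination did to a donor's antibodies is carried into the well, and CD107a is the appropriate readout. Each step holds up.

1. She uses baseline cells for both conditions, so a difference cannot come from the cells having changed between visits.
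2. She pairs the plasmas within each person, so activity left by earlier infections or vaccinations is counted in that person's starting value.
3. She uses two-week plasma, split antigen and a six-hour culture, which are workable conditions for this comparison.
4. She runs each plasma without antigen and subtracts that value, which accounts for degranulation unrelated to influenza.
5. She studies one intramuscular product, so her average is not diluted by intranasal recipients, in whom no rise would be expected.

The analysis is the ordinary paired one. For each donor, she takes the background-subtracted percentage of CD107a-positive NK cells in the later plasma and subtracts the corresponding percentage in the earlier plasma. She then plots the pairs and gives the mean difference with its confidence interval.

No further control is needed for this claim. The reviewer should accept her conclusion that post-vaccination plasma supports more influenza-induced NK degranulation, and she should write it up as planned.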